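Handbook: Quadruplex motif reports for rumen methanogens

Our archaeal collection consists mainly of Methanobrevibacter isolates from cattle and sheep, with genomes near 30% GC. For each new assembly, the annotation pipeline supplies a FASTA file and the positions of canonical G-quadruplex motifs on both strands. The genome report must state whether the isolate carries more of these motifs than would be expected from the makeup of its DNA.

1. Shuffle each contig 1,000 times, preserving dinucleotides. Treat this only as a baseline, because it disperses G-rich patches that generate motifs by chance.
2. Make another 1,000 versions by shuffling dinucleotides within non-overlapping 1-kb windows and rejoining them in order. This retains the patches.
3. Scan everything identically, so counts are comparable. For each null, p = (1 + versions reaching the observed count)/1,001.
4. Declare enrichment only from the windowed test, since low-GC excesses often vanish there.
5. Repeat at 200 bp, because 1 kb is no proven optimum. Small windows can absorb real signal.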